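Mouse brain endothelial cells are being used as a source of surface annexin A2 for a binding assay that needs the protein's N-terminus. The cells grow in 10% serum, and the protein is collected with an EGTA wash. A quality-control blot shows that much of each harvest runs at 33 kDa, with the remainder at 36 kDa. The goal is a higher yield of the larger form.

Add 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin together as EGTA-stripped cells begin up to 24 hours of recovery. The reason is that an N-terminus survives only by escaping every protease. Plasmin can remove it, and so can a chymotrypsin-like activity, probably serum-derived and possibly dominant. Their cuts lie so close that both yield roughly 33 kDa. One inhibitor therefore leaves one route open, and intact protein requires closing both. This is untested here, so compare neither, each and both inhibitors, looking for almost exclusively 36 kDa protein.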